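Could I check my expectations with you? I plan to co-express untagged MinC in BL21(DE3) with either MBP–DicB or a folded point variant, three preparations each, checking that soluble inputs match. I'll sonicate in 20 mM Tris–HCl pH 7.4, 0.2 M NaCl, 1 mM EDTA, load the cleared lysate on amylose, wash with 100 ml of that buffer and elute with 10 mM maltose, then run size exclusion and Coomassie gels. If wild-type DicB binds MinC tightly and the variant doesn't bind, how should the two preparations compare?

Both fusions should bind amylose through MBP, so what differs is whether MinC comes along. Could MinC stick to the resin by itself? It isn't a sugar-binding protein, and 100 ml of wash at 0.2 M NaCl should remove weakly held material. Maltose wouldn't specifically release it either, and any background would appear equally with your variant, given matched inputs.

So I'd expect similar yields of both fusions. Wild type should give a roughly 50 kDa fusion band plus MinC at about 25 kDa, co-eluting as a larger complex on size exclusion. The variant should elute later as fusion alone, its MinC having left in the flow-through and wash.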